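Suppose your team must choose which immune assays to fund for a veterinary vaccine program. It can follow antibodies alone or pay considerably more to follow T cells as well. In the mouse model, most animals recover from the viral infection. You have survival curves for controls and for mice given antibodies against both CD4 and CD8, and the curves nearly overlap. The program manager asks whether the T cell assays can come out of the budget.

Before you cut anything, get survival data for each subset removed separately, alongside fresh isotype and combined groups. Your budget decision depends on T cells being unimportant, and those overlapping curves cannot establish that. Why not? T cells can protect, do damage, and restrain each other. An animal left with half of that system may die more readily than one left with none of it.

So size the experiment for the single depletions, and test each of the three treatments against control by log-rank at 0.05/3. Keep the cells depleted, weigh daily, and assay tissue virus in survivors at around three weeks. A mouse that is alive but still thin and infected matters a great deal to a vaccine program.

If survival moves in either direction, or recovery or clearance lags, you have a reason to keep studying T cells. Treat the result as negative only when the confidence intervals for all three depletions exclude effects you care about.

I should caution you that this reversal comes from one immunodeficient model, and several others lack it. Check your own by comparing those three outcomes across the four groups.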